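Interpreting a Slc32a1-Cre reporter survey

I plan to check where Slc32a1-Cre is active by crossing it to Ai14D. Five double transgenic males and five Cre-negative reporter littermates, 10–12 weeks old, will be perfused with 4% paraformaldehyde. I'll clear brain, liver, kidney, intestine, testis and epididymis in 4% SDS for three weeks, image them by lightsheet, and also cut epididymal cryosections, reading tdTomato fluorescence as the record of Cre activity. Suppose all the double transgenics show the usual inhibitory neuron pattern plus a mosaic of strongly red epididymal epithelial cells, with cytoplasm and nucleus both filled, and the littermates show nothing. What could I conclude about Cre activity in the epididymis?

Ai14D carries a floxed STOP cassette between a strong CAG promoter and tdTomato at Rosa26. Once Cre excises the cassette, that cell and its descendants permanently make abundant tdTomato, which spreads through cytoplasm and nucleus. Labelling is therefore essentially all or none, and records past as well as present Cre activity.

Could the red protein instead have arrived from labelled neurons? Transfer would have to deliver enough to fill selected epithelial cells brightly while leaving their neighbours dark. Any protein carried in blood or vesicles would be greatly diluted, and uptake would tend to give faint endosomal puncta. Labelled axons would appear as fibres. Neither resembles strongly and evenly filled epithelial cells, which are just what local expression produces.

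The dark littermates rule out autofluorescence and Cre-independent leak as explanations, and the cryosections show that the signal is not a clearing artefact. The restricted pattern also excludes germline excision, which would label the whole animal.

You could conclude that Cre has recombined the reporter in a subset of epididymal epithelial cells, or their precursors, reproducibly by 10–12 weeks. The reporter does not tell you when this happened or whether those cells currently express Slc32a1. In practice, this driver's activity is not confined to inhibitory neurons, and a floxed gene could also be deleted in part of the epididymis.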